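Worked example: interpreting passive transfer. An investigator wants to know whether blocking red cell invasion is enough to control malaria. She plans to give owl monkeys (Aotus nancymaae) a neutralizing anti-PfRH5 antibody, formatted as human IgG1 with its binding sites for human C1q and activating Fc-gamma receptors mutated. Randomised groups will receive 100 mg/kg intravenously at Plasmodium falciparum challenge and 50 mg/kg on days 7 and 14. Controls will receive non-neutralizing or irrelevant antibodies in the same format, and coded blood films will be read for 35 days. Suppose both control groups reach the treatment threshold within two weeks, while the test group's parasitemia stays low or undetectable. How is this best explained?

I start with what differs between the groups: all receive the same antibody format and dose, but only one antibody blocks invasion. RH5 must engage basigin for merozoites to enter red cells, and this dose should give roughly milligram-per-millilitre plasma levels, enough for a potent antibody to act during that brief encounter.

I do wonder whether mutations that silence the Fc in humans also silence it in owl monkeys. Some residual binding is possible, but to change my reading it would have to supply a substantial part of the protection. The mutations disrupt contact surfaces that are broadly conserved among primates, and RH5 is exposed only briefly, making it a poor target for phagocytes or complement. The non-neutralizing antibody also carries the same Fc and fails to protect. That control is imperfect, since epitopes can differ in accessibility, but together these points make a major effector contribution unlikely. Binding assays with Aotus C1q and receptors would tighten the argument.

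I therefore read the result as protection by neutralization. At these high antibody concentrations, blocking red cell invasion is enough to control P. falciparum in this model, without needing Fc-mediated complement activation or cellular killing.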